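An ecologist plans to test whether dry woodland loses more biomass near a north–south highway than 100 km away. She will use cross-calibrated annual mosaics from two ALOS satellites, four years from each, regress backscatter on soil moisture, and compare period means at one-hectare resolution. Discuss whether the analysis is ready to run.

Model answer: The change of satellite is the usual concern, but cross-calibration addresses it.

The weakness is that the compared zones may fall in different pieces of a preprocessed composite. Pieces recorded on different days have their own offsets, which earlier processing can make hard to predict from outside measurements.

Satellite paths run roughly north–south, like the road. A wetter early pass over the corridor would typically exaggerate roadside loss, while a wetter late one could conceal it.

She should not rely on the regression, since mosaic stripes can be only loosely tied to soil moisture, probably partly through the provider's adjustments. She should calculate change for all 16 early–late pairs and summarise each path combination in overlapping windows of about 240 by 90 km, large enough that real clearing barely affects the statistics. Combinations outside the local 10th–90th percentiles are flagged, and areas flagged in most windows are masked from that pair. Each year is then weighted by its surviving pairs before the zones are compared.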